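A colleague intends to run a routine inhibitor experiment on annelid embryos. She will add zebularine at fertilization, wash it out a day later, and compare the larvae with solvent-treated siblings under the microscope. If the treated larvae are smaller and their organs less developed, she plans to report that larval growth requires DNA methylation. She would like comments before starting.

That report would mistake evidence of harm for evidence of demethylation. In the annelid *Owenia*, a day in 50 µM zebularine from fertilization leaves most larvae patterned but underdeveloped, while methylation falls by only about 4%, a rough figure. Whether related worms respond alike is not established, so she needs her own measurement.

I recommend a preliminary comparison of several inhibitors and concentrations, with solvent matched to each. Zebularine should stay in. GSK-3484862 deserves a place because it demethylates sea anemone embryos of the genus *Nematostella* without visible harm, though she cannot count on that in a worm.

She should score cleavage, gastrulation, organs and survival, distinguishing stunted larvae from disorganized embryos. Above all, she should assay replicate batches, now and in the final experiment, using shallow enzymatic methyl sequencing with methylated and unmethylated spike-ins, and state absolute and relative loss.

Stunting without loss requires a different treatment. Stunting with loss requires a second method, because toxicity could still explain it. I would approve the pilot and withhold the claim about growth.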